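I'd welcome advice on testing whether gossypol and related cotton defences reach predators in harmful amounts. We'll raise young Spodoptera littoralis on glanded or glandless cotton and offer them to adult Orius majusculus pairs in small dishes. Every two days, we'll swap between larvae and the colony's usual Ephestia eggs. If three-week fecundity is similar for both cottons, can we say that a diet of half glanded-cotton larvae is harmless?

No, because half the time won't make half the diet. Expect the bugs to remove only about a third as many larvae per prey period as on larvae alone. Similar fecundity could simply reflect little exposure.

For each cotton, count removal under alternating and larvae-only feeding, using equal surpluses. Subtract predator-free losses and compare values per living bug per prey period. Add eggs alternating with no prey, since females survive those gaps and keep laying without any larvae. Use the larvae-only groups as your worst case, and limit the mixed-diet conclusion to the removal you measure.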